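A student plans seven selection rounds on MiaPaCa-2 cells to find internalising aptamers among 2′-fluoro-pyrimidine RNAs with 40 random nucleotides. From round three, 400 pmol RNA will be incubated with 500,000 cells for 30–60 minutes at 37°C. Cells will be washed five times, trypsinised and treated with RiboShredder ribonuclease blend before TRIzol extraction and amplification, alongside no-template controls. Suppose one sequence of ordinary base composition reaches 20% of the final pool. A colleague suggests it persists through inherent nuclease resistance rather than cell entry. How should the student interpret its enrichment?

I picture this RNA arriving at a living cell. For 30–60 minutes at 37°C it can bind and be endocytosed, which is ample time. If it stays outside, it must hold on through five washes, remain attached while trypsin strips surface proteins, and then survive a ribonuclease blend. If it is inside, membranes shelter it until TRIzol breaks the cells and denatures the enzymes together. Some internalised copies may recycle out during handling, but that mainly reduces recovery.

Could it survive outside through its own chemistry? Its 2′-fluoro pyrimidines protect against RNase A-type cleavage, but the whole library shares that protection. With ordinary composition, it still has roughly twenty unmodified purines in the random region, plus those in the flanks, and a broad-specificity blend can attack these. One cut between the primer sites prevents amplification. A very purine-poor sequence would worry me, but this one would need an exceptional fold protecting nearly its whole length, as well as an attachment that withstands washing and trypsin. That is possible, but considerably less likely than uptake.

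I also consider whether it merely amplifies well or rides along in engulfed fluid. Fluid uptake samples sequences indiscriminately, so it would not favour this one. Amplification bias can compound over seven rounds and alter the ranking of survivors, so I would not treat 20% as a measure of uptake efficiency. Clean no-template controls would argue against reagent contamination, though they say nothing about location.

The student should interpret the sequence as a strong candidate internalising aptamer, most likely enriched because it binds MiaPaCa-2 cells and is carried inside. Nothing described points to unusual nuclease resistance. During normal characterisation, digesting the folded RNA without cells under the same conditions would answer the colleague directly. I expect it to be degraded there, while showing greater protected uptake into cells than a scrambled sequence.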